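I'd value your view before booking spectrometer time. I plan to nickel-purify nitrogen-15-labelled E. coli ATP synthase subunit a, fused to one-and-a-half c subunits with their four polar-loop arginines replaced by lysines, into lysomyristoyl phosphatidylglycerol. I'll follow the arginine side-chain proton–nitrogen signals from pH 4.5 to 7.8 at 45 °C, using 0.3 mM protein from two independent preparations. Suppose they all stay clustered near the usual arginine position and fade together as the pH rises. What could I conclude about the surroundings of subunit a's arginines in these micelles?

If I imagine this giving a wrong answer despite two matching preparations, my first suspect is a signal that was never there. An arginine held rigidly inside a large protein–micelle complex could be too broad to see, leaving only the mobile, exposed ones. However, subunit a has few arginines, the substitutions remove those from the c portion, and 0.3 mM at 45 °C is reasonable for detecting these side chains. If all are accounted for at low pH, as you suppose, this concern falls away. I would check that by peak count or approximate integration.

Next I wonder whether the four lysines could alter the fold, which both preparations would share. They keep the positive charge and lie in the polar loop regions, away from the membrane-embedded contact between a and c. They would have to disrupt that packing to change the reporters substantially, which seems unlikely. The detergent is a more plausible influence on folding, but your question concerns the protein in these micelles, so that limits extrapolation without invalidating the reading.

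Finally, I ask whether the fading could reflect something other than exposure. Arginine's pKa is above 12, so deprotonation is implausible here. Base-catalysed exchange with water, however, accelerates roughly two-thousandfold over this range and readily erases exposed signals. A strongly protected arginine should outlast the others. Aggregation could also dim everything, but would take the backbone signals with it, which is easy to spot.

I would conclude that subunit a's arginines, including the essential Arg210, have broadly similar, water-accessible surroundings in these micelles, probably in water or among the headgroups. There would be no sign that any is deeply buried or held in a persistent, protective salt bridge, although transient contacts remain possible. That would not establish their surroundings in the intact enzyme, but for your stated question I would book the time.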